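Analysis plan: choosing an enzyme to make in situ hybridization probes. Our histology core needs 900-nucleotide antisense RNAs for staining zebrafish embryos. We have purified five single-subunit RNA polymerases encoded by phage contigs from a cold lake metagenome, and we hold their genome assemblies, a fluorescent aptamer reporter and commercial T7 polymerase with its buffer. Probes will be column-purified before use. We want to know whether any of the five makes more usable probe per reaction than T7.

Include pH 6.5 in the first screen, before any enzyme is ranked or dropped. Some phage polymerases peak sharply there, so T7 buffer at pH 7.5–8.0 can understate their output about two- to sixfold. Even pH 7.0 can miss most of the gain. Because the probes are purified, we are free to choose the reaction pH.

1. Derive each promoter from a consensus of motifs upstream of several genes in its own genome. A fixed window before the capsid gene may cut it short.

2. Run every enzyme, including T7, at pH 6.5 and 7.5 at 37 °C, adding 6.0 and 8.0 if protein allows. Given the cold source, also run the main pair at a cooler temperature.

3. Use 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, since Tris buffers poorly below 7. Measure pH at reaction temperature with NTPs and magnesium present. Compare two buffers at one pH to detect buffer effects.

4. Titrate weak but active enzymes from pH 6 to 9 in half-unit steps, extending the range if the best value is at an edge. Then refine promoter, temperature and magnesium.

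5. Dilute all reactions into one neutral dye buffer before reading, because pH also changes aptamer fluorescence. Calculate score = candidate's best blank-subtracted signal ÷ T7's best blank-subtracted signal.

6. Make the actual probe with the leading enzymes, quantify the purified RNA and run a denaturing gel. Choose by usable yield = total RNA mass × full-length fraction, since a bright short reporter does not guarantee intact long RNA. If double-stranded RNA matters for staining, compare it too, including T7 at matched pH.

Evidence for acidic optima is limited, and their frequency and mechanism are unknown. Our own pH comparison will show whether these enzymes benefit.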